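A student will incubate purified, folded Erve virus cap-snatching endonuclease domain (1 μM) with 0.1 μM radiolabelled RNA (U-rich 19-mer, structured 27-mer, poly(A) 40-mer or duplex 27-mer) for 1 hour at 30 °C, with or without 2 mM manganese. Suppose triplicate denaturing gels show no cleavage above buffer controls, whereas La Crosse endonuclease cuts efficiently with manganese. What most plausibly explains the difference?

Most plausibly, the isolated Erve domain has very little intrinsic activity under these conditions and needs other parts of the L polymerase to bind RNA or organise its active site, whereas the La Crosse domain works alone.

The positive control validates the assay, the Erve protein is folded, and an hour with tenfold excess enzyme should expose even slow cleavage. A missing recognition sequence would explain the result only if Erve were highly selective. That is unlikely, because cap-snatching enzymes must cut diverse host transcripts, and these substrates vary in both composition and structure. A modest base preference should still yield some product. The domain may therefore function normally within the complete polymerase.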